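# Minimal medium can hide a glycosyltransferase mutant's defect

When you compare a fungal deletion mutant with its parent to learn which glycans an enzyme makes, the growth medium can decide whether you see any difference. This happens with Och1 in *Aspergillus fumigatus* AfS35. In Sabouraud broth, the parent's secreted proteins carry extra N-glycans that require Och1: deleting the gene removes them, and adding it back restores them. In Aspergillus minimal medium, neither parent nor mutant shows them. Choosing only the defined medium for its clean background would wrongly suggest that Och1 contributes nothing.

The gene is probably expressed less in minimal medium, since driving it from the strong constitutive *gpdA* promoter makes at least some of these glycans appear there too. The two media differ in several ways, including their nutrient sources, so the effect belongs to the whole medium and cannot be credited to one ingredient.

Compare the strains in both Sabouraud broth and minimal medium, copying the working conditions before varying them. For Sabouraud, use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Grow for three days at 37 °C. Profile N-glycans from equal amounts of secreted protein, and handle the rich medium's background with an uninoculated broth blank. Include the mutant complemented from *gpdA* as a positive control, expecting stronger Och1-dependent peaks than the parent's. Call a peak enzyme-dependent when it is present in the parent, absent from the mutant and blank, and restored by complementation.

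If parent and mutant differ only in rich medium, minimal medium is hiding the difference. If they match in both, the result is inconclusive, so look at the constitutive strain. Extra peaks there show that the enzyme can affect glycans when strongly expressed, but not that it does so at native levels. Their absence doesn't rule out a role. Other media are then the first thing to try.

Don't assume that Sabouraud's advantage carries over to other genes, strains or fungi, or that every defined medium hides these glycans. Check first with your usual medium and a rich one side by side. Minimal medium remains adequate for the main core N-glycans of *A. fumigatus*, and whenever the parent already makes your glycan of interest in it.

Keep the defined medium if it shows the difference. If parent and mutant look alike, test a rich medium and a constitutive strain before judging the gene's role.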